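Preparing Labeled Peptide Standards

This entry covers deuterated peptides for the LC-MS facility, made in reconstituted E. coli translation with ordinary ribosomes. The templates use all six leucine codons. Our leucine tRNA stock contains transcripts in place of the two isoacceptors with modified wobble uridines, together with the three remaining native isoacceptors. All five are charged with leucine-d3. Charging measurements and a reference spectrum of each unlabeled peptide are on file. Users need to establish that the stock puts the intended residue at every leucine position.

Every leucine tRNA in this stock carries the same amino acid. Mixing native tRNAs with transcripts causes trouble when synonymous codons must encode different residues, because a stronger native tRNA can take a transcript's codon and deliver the wrong one. That work calls for a full set of transcripts and hyperaccurate ribosomes. Here, the product is identical whichever isoacceptor wins, so use the existing stock and ordinary ribosomes.

1. Check the charging records and thaw the tRNAs on ice just before use. Aminoacyl-tRNAs hydrolyze over time, and each codon needs an adequate supply of a charged reader.

2. Assemble the usual reaction without unlabeled leucine. Make sure that the other tRNA stocks bring in none, since it would dilute the label.

3. Set up a second reaction without template. This identifies background peaks contributed by the translation components.

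4. Incubate both at 37 °C for the system's usual time. There is no need to equalize the isoacceptors or measure their shares of each codon, because those shares cannot change the product's mass.

5. Desalt the samples and acquire their spectra. Removing salts improves the signal and reduces adducts that complicate interpretation.

6. Compare the product with the unlabeled reference. Its neutral mass should be higher by about 3.02 daltons multiplied by the number of leucines, since each carries three deuterium atoms.

7. Look for shortened products and for peaks lighter by steps of about three daltons. Shortened products can indicate a shortage of charged tRNA. The lighter peaks point to unlabeled leucine in a reagent, which changing the ribosomes would not fix.

8. Quantify and release the standard once it meets the facility's usual purity limits. A full-length product with the expected mass shift provides the confirmation this job needs.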